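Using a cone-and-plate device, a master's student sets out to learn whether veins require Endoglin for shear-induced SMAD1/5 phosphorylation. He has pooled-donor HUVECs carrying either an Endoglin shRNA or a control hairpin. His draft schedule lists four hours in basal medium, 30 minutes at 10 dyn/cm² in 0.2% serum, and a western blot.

1. Why does the customary starve-then-shear approach mislead? It deprives cells of BMP9/10, making a ligand-capturing co-receptor seem essential, and it ends before they adapt.

2. What should he run instead? His principal comparison should use unstarved cells in 20% serum, with matching static dishes, sampled at 30 minutes and 24 hours.

3. What should he anticipate from knockdown? The early response should be blunted in 0.2% serum but not detectably changed in 20%, where pSMAD1/5 should exceed control by 24 hours. That would argue against a requirement, although intact veins need separate confirmation.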